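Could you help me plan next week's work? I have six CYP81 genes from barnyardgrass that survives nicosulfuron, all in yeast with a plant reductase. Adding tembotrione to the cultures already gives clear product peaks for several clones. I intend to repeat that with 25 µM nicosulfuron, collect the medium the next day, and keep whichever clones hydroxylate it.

Make microsomes first, because cultures can hide nicosulfuron activity, and tembotrione success cannot rule that out.

Combine 250 µg microsomal protein, 200 µM nicosulfuron and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5. Incubate at 28 °C for 20–120 minutes, quench, and promptly look for m/z 427 by positive-mode LC–MS. Run maize CYP81A9 on nicosulfuron, plus empty-vector and NADPH-free reactions.

If you add herbicides unvalidated in microsomes, such as pinoxaden, recheck negatives by 24-hour feeding against empty-vector yeast, regardless of expression. Microsomes can miss activity too.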